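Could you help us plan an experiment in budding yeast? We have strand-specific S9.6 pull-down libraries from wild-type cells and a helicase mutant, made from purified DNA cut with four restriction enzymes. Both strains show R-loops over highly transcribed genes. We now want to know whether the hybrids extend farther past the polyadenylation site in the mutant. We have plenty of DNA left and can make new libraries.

Your peaks arise when the antibody captures a hybrid along with the fragment carrying it, so most edges mark restriction sites. An extension within one fragment could go unseen.

Remake the libraries with mung bean nuclease, which removes the displaced strand and cuts the junctions while largely sparing hybrids. Do not substitute S1, which can shift boundaries and give less faithful strand-specific maps.

Digest with 5 U in 100 µl overnight at 37 °C, extract with phenol-chloroform, and sonicate to about 250 bp. Immunoprecipitate with S9.6 and make single-stranded DNA libraries. Compare strains by their pileups of read starts, since sonication also contributes random ends.

The dose comes from TaKaRa enzyme on Arabidopsis DNA. With another supplier or DNA load, titrate for sharper edges without loss of known peaks. RNase H pretreatment should erase the signal, and a parallel restriction library should show the same loci and strands. Evidence for base-level accuracy is thin, so check a synthetic junction before interpreting tiny shifts. Each edge remains an average across cells.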